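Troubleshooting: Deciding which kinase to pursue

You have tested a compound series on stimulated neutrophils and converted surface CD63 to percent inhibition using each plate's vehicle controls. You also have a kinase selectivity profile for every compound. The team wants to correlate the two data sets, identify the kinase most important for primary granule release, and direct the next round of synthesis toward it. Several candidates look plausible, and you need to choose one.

Verify the inhibition scores before correlating anything. Since CD63 is not confined to primary granules, inhibiting certain pathways can stop myeloperoxidase (MPO) release and leave something like half the staining. Lowered resting CD63 can inflate other scores. Both errors may follow the kinase targeted, so adding compounds will not average them away, and the correlation could favor the wrong target.

1. Retest compounds covering every candidate kinase. Include wells with and without stimulus for each compound and for vehicle, keeping cell counts and timing equal.
2. Quantify supernatant MPO by ELISA, and stain cells from the same wells for CD63 and viability. Discard cytotoxic conditions, which release MPO passively.
3. Calculate inhibition as 100 × (1 − Δcompound / Δvehicle), where Δ is stimulated minus unstimulated for that treatment.
4. Correlate the selectivity profiles with mean MPO inhibition from at least three independent experiments. Ideally, confirm the leading target's compounds with elastase.

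Few pathways have been checked for this discrepancy. Plot CD63 inhibition against MPO inhibition, and return to staining alone only if they agree across your series.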